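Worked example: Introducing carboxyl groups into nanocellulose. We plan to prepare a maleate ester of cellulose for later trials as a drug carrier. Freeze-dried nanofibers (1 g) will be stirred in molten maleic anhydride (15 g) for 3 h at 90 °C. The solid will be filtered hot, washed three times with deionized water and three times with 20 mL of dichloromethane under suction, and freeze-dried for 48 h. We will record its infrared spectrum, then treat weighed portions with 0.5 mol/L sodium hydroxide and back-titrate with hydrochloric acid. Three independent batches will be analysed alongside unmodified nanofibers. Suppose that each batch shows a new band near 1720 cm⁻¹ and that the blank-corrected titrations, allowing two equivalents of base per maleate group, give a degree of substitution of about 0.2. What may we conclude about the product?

We may conclude that the nanofibers have been reproducibly esterified, with about one maleate group for every five anhydroglucose units, averaged over the whole material. This corresponds to roughly 1.1 mmol of free carboxyl groups per gram of product.

A cellulose hydroxyl opens the anhydride ring to give a half ester bearing one carboxylic acid. The conjugated ester and acid carbonyls overlap near 1720 cm⁻¹, accounting for the new band. In the titration, one equivalent of hydroxide neutralizes the acid and a second cleaves the ester, so the factor of two is appropriate. The unmodified nanofibers correct for base consumed by the starting material.

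Could leftover reagent give the same results, given the large excess used? To account for the titration, it would have to make up roughly a tenth of the dried solid. Maleic anhydride dissolves readily in dichloromethane, and water converts it to maleic acid, which is very soluble in water and has no strong attraction to cellulose. Hot filtration and six washes should leave far less than that amount. Intact anhydride would also absorb near 1780 and 1850 cm⁻¹, so it could not explain the observed band.

The spectra and titrations of the three batches therefore support describing the product as cellulose maleate with a degree of substitution of about 0.2, with carboxyl groups available for the drug-loading trials.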